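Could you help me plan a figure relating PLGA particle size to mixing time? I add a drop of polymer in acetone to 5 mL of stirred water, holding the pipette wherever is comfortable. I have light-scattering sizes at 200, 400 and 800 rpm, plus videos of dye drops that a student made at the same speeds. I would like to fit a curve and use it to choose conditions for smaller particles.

Before fitting, get sizes and mixing times at matched pipette heights. Speed alone cannot pair them. Falling a few centimetres can make a drop mix about five to eight times faster, whereas doubling rpm gives roughly three to five times. With weak stirring, the height benefit may disappear, so a single correction factor will not rescue the data.

Clamp the tip 0, 2 and 3.5 cm above the liquid, testing each position at all three speeds. For each, add a drop of equivalent base to acidified methyl red and thymol blue, and record at least four backlit videos at 240 frames per second. Calculate the standard deviation of normalised green intensity in a fixed region, and time its 95% approach to the final value. Treat differences within replicate scatter as unresolved.

Then remake particles at those settings and fit size against the measured times. Record polydispersity and yield before choosing conditions. My ratios rest on one geometry and a surrogate liquid, so let your own measurements decide.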